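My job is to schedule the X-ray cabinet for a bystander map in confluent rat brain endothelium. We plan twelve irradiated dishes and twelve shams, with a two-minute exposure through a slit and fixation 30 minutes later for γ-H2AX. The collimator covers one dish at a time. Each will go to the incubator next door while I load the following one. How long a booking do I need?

The quick timetable works only because each sample is picked up just as its response begins. That matters if cells sustain a signal by releasing fresh messenger to their neighbours. The messenger probably pools in the quiet fluid over them, and a few steps' worth of sloshing could dilute the pool and weaken onward transmission.

In my cells, bystander hemichannels open within five minutes, so the trip next door falls right at the start of the apparent relay. Moving such dishes can lower damage 1.5–3 mm from the field. I could get twelve nicely agreeing maps that all understate the response. More replicates wouldn't help, and neither would carrying the shams, which contain no radiation-induced signal. The evidence is slim, indicating a direction without a number I could correct by.

So the waiting time has to be spent inside the cabinet. Each dish will sit on a warm plate, with no movement or medium change, until I fix it there. At 32 minutes plus about three for handling, twelve dishes take seven hours. Shams can rest on a matching plate outside in parallel. If I can't get that much time, I will divide the dishes into stationary and carried groups, each with shams, and report the difference in their 30-minute excess over 1.5–3 mm. My first request will be for a full day.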